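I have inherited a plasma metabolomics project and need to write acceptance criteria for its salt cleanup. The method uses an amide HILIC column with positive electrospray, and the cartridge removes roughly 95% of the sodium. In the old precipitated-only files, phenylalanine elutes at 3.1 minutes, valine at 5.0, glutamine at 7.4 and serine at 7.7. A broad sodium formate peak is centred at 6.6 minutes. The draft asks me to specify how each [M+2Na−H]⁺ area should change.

Glutamine and serine come out just behind the sodium peak, and that changes what I should write. Ionization is almost shut down at the sodium apex, and its tail probably suppresses these two as well.

I can approximate adduct area as proportional to recovery × ionization efficiency × adduct fraction. Cleanup should reduce the last term, but it may raise efficiency by more, with plenty of sodium still available for adducts. Requiring every adduct to shrink could therefore fail a good preparation.

I will list glutamine and serine as likely to increase, phenylalanine as likely to decrease, and valine as possibly unchanged. Acceptance itself will depend on the drop in the sodium cluster at m/z 226.95.

The evidence is narrow, and it does not separate polarity from retention, so I will not promise any fold changes. I will measure absolute adduct and protonated areas separately in matched extracts. Infusing labelled glutamine and serine after the column will then show whether suppression really eases at 7.4 and 7.7 minutes.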